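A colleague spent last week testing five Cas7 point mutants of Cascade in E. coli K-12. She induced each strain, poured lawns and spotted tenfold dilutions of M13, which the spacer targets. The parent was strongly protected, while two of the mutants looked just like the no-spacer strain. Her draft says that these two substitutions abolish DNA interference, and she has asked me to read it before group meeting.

A plaque grows through repeated infections, which probably lets phage overwhelm partial defence, however well the parent resists. Her spots therefore show only lost phage protection. She should induce cas and guide expression, prepare three independent competent batches per strain, and electroporate empty, target and seed-mismatch escape plasmids separately. She should then calculate log10(empty/target) from colonies per microgram and subtract the no-spacer value. A reproducible reduction that spares the escape plasmid is residual interference. Evidence for this assay's greater sensitivity is limited, so a known weak mutant is a useful check.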